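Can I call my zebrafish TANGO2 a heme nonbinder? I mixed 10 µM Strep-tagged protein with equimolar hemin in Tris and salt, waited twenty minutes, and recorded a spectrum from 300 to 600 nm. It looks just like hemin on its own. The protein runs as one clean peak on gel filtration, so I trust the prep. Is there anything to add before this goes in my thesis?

Most people would try more hemin next, but a quick titration can miss binding for the same reason. With ferric hemin, TANGO2-family proteins can need over four hours to show a Soret peak near 412 nm. Adding 5 mM DTT can bring it out sooner and stronger. That timing rests mainly on one bacterial homolog, so test yours. Incubate matched mixtures with and without fresh DTT in the dark, scanning hourly for six hours. Subtract equally aged, buffer-corrected hemin-only and protein-only controls for each condition. Titrate only once you know when any peak levels off.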